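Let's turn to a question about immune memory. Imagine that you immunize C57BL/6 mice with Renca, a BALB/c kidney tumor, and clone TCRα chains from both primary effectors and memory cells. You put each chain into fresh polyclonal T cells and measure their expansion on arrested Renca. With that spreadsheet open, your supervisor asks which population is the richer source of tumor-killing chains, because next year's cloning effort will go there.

To compare those sources, you need to count killers, and your spreadsheet counts proliferators. A T cell can destroy a tumor that never makes it measurably divide. You could be missing about half the killers, and you cannot assume equal losses from both sources. Your ranking might even be backward.

So give each chain two chances. Run 72-hour proliferation assays against mitomycin-treated Renca and against mitomycin-treated BALB/c splenocytes, which carry the same MHC. In each assay, demand a significant rise over the chain's syngeneic and unstimulated backgrounds, and over untransduced and vector-only cells facing the same stimulator. Passing either is enough to move on.

Now mix those T cells with untreated fluorescent Renca, two to one. After 24 hours, add propidium iodide and ask what fraction of targets died. Count a chain when it significantly outperforms control T cells and spares a syngeneic tumor. For each source, divide confirmed killers by chains screened.

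My "about half" has little evidence behind it, so see how many killers only your splenocytes found, and test some double negatives from each source.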